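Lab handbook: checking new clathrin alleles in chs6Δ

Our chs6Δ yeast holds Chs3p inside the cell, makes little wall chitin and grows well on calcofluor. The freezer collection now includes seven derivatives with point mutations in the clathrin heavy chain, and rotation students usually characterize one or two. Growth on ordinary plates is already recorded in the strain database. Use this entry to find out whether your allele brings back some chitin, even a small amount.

1. Test on buffered synthetic complete agar with 50 µg/mL calcofluor. On YPD, this dose can miss partial restoration, while 100 µg/mL can inhibit trafficking mutants that have gained no chitin.

2. Sterilize 6.7 g yeast nitrogen base, complete supplements, 20 g glucose and 20 g agar in 900 mL. Once it has cooled, add 100 mL sterile 0.7 M potassium phosphate, pH 7.0, before the dye, which otherwise precipitates. Make dye-free plates too, to expose ordinary slow growth.

3. Try a few plates first, since this advice rests on few mutants in one background. Use the lowest dose that distinguishes weakly restored chs6Δ apl6Δ from chs6Δ but spares chs6Δ apl1Δ, which warns of nonspecific inhibition.

4. Spot tenfold dilutions beside those strains, wild type and strongly restored chs6Δ apl2Δ, so that you have a scale. Read after two and three days at 30°C.

5. Keep alleles with repeatable, dye-dependent inhibition relative to chs6Δ, even if they resist the dye on YPD.

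6. Measure chitin in candidates and borderline negatives, because sensitivity alone does not prove restoration.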